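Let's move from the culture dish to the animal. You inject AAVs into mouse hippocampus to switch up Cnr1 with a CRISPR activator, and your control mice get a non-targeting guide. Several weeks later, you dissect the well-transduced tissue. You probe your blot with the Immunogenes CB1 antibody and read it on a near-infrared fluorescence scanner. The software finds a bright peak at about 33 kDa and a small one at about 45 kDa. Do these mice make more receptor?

Decide before you scan that the small peak will answer that question. In cultured neurons, activation raises the 45 kDa band roughly two- to fivefold. In tissue, expect something closer to a doubling. The bright 33 kDa band barely moves in either setting.

"But both vanish in a knockout," you say. That tells you both need the gene. Whether both follow it upward is a separate question.

Imagine ten units in the upper band and ninety in the lower. Double the upper one, and your total creeps from a hundred to a hundred and ten. You would probably call that noise.

So draw two boxes. Run a lysate dilution series to show that both signals are linear, even on a fluorescence scanner. Correct each band for loading, divide by its own control average, and report both ratios. Then see whether mRNA and a second antibody agree in direction.

I should warn you that the evidence is narrow and other labs have had mixed results. Check which band responds in a pilot, and confirm it in separate mice.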